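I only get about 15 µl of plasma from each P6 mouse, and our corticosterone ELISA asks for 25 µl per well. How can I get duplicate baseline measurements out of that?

Dilute it. Mixing 12 µl of plasma with 48 µl of the kit's diluent gives 60 µl at 1:5, enough for two 25 µl wells with some pipetting margin. Check the insert first, because in many kits the 25 µl already refers to diluted sample. If yours expects neat plasma and uses serum-based standards, dilute in the zero calibrator. Count any steroid displacement reagent in the dilution.

The catch is sensitivity. P6 falls in the stress hyporesponsive period, so baseline is often only a few ng/ml. A 3 ng/ml sample becomes 0.6 ng/ml, which is comfortable for some kits and below the lowest standard of others. Judge this against the reliable part of the curve, roughly 20 to 80% of maximum binding, because the advertised detection limit is optimistic.

Before using real samples, pool plasma from spare P6 pups and run it at 1:5, 1:10 and 1:20, along with a spiked aliquot. You want corrected values agreeing within about 20%, recovery of 80 to 120% and duplicate CVs below 15%. Choose the lowest dilution that passes, use it for everyone, and put an aliquot of the pool on every plate.

If the pool reads too low, switch to a more sensitive small-volume kit, such as those from Arbor Assays or Enzo, which need only a few microlitres, and repeat that check. LC-MS/MS is a good alternative if a core offers it. As a last resort, pool equal volumes from littermates of the same sex and treatment, counting each pool as one sample. Report how many values fall below quantification, and don't drop them or call them zero.

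You may also recover more plasma by collecting trunk blood into heparinised capillaries, if the kit accepts heparin, and spinning it in narrow tubes. Sample within two or three minutes of disturbing the nest, keep waiting pups warm, and record the order so you can check that your baselines don't drift.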